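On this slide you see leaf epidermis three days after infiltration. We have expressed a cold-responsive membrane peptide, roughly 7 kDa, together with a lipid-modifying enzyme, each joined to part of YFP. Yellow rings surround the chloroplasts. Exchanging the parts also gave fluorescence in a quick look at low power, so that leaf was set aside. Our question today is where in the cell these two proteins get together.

Before you answer, fetch that other leaf. All we know is that it glowed. It might show mitochondria too.

Why? Our peptide is hauling either nine or eighteen kilodaltons right beside its address label. Cover part of that label, and one destination can vanish while another looks beautiful. You might bet on the smaller fragment, but size is a poor guide to which will interfere.

So write this down: both pairings, every marker. With three red markers, you prepare six mixes, add negative and single-color controls, and compare the pairings side by side in three experiments.

You then have two more dials to turn. Put the tag on the peptide's other end, because that can reroute the complex. And vary expression, starting around 0.3 total OD600, because overloading can create new locations and clumps.

Does every peptide misbehave? We have too few examples to say. Test yours, report each arrangement, and seek antibody confirmation with untagged protein. These rings alone cannot justify the words "only at chloroplasts."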